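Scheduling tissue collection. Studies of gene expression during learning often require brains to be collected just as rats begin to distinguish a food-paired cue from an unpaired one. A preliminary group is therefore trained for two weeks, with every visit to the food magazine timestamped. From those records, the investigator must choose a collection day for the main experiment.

Date learning from entries, magazine time and reversed latency (cue duration minus latency), reporting all three alongside a combined score. For each rat, pool trials across cues and days, z-score each measure, and extract that rat's first principal component, with stronger approach positive. Find when the cue curves separate, checking against the raw measures.

Time alone can set the date too late, because some rats show learning through quicker or more frequent visits. The most revealing measure also changes during training and between cohorts, so score the main experiment in the same way.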